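This method tests whether a recombinant His-tagged plant chitinase cleaves rhizobial Nod factors. Extraction at pH 8 and assay at pH 5 can give no detectable cleavage from an enzyme that has this activity, even while it hydrolyses chitin oligomers. This can happen with MtCHIT5b, a class V chitinase (pI about 9 when tagged) from Medicago truncatula, which does cleave sulfated Sinorhizobium meliloti Nod factors under the conditions below.

The acidic assay may suppress cleavage, or activity may be lost during handling or extraction near the isoelectric point. Alternatively, the enzyme may simply be slow, with detection depending on batch quality and assay sensitivity.

Before accepting a negative, split one cell pellet between your usual purification and the one below. Assay equal amounts of each enzyme preparation for 12 hours in both pH 5 acetate and pH 7 phosphate, with empty-vector and chitin-oligomer controls.

The first alternative to try is sonication on ice in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole at pH 7.5, using 8 mL with 1 mg/mL lysozyme per 400 mL of E. coli culture. Bind to 0.2 mL of nickel resin and wash with 16 mL of buffer containing 20 mM imidazole. Elute with 0.3 mL containing 600 mM imidazole, adjusted to pH 7.5. Immediately add one eluate volume of glycerol and 0.47 eluate volumes of 500 mM sodium acetate, pH 4.0, to reach pH 7.0. The enzyme can be diluted straight into the assay. Use it fresh as a cheap precaution, and check that activity survives before relying on stored or dialysed stocks.

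Incubate 0.25 µg/mL enzyme with 60 µM Nod factor for 12 hours at 37 °C in 100 µL of 25 mM potassium phosphate, pH 7.0, containing 0.5% DMSO and 10 µg/mL BSA. One way to detect cleavage is to extract with n-butanol, dry the extract, redissolve it in 1.2 µL DMSO and separate by C18 HPLC in 35% acetonitrile containing 40 mM ammonium acetate. Confirm products, such as lipodisaccharides, by mass spectrometry.

This recipe is known to work for MtCHIT5b. For other chitinases or Nod factors, include a pH 7 assay anyway, but run the comparison before changing your routine purification. A negative can be real, as some Nod factor structures can resist cleavage. Accept it only after also trying more enzyme, other Nod factors and a known Nod factor hydrolase such as MtNFH1. By default, adopt whichever change reveals cleavage, and keep your usual method if it works equally well.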